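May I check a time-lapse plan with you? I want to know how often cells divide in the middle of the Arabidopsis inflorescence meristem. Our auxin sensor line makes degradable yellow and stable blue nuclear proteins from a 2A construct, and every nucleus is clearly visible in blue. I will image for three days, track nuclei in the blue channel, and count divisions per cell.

Your plan works as it is. A reporter of this type can show a reduced yellow/blue ratio at the meristem center even without a degron, which matters when someone infers hormone signaling from that ratio. You are using the fluorescence only to locate nuclei, and all of yours are visible in blue, so the ratio never enters your result.

You need no degron-free line for this. Segment the blue nuclei, link them between frames, inspect the apparent divisions, and report divisions per tracked cell over the imaging period.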